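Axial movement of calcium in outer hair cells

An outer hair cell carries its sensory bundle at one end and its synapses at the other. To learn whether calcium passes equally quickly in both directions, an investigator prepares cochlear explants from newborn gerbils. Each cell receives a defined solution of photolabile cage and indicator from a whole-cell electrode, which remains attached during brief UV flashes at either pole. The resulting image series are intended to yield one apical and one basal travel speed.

The choice that most affects these speeds is how the cell is loaded. They should be measured in unpatched cells that have taken up membrane-permeant AM esters. An electrode offers defined concentrations, but it also extracts native buffers and provides an endless supply of calcium-binding cage. The likely result is a sink near its tip. Spread may be slowed as much as about threefold, and a nearly symmetrical cell may appear strongly directional. These errors outweigh the advantage of a defined solution.

Loading begins with 4 mM stocks of NP-EGTA AM and Fluo-4 AM in DMSO. At the time of use, each is brought to 20 µM in DMEM supplemented with 250 µM sulfinpyrazone, an inhibitor of dye extrusion. The explant is incubated at 37°C for 40 minutes, passed through three rinses of L-15, and imaged without delay at room temperature. Confocal optics help when surrounding cells are bright.

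One pole of an intact cell is then exposed to a UV spot approximately 5 µm in diameter. Exposure starts at around 5 ms and is raised only until the distant pole responds. A plateau that broadens as responses grow suggests a saturated indicator and calls for less light.

Fluorescence is normalized pixel by pixel as (F − F₀)/F₀, with F₀ the mean before the flash, and plotted over time and axial position. Regressing distance on half-rise time gives a slope that estimates speed. Under passive diffusion the spatial maximum should remain at the flash site, while a late maximum elsewhere points to store release. Since uptake is unknown, directions are compared only within a batch and at similar amplitudes.

This guidance rests on limited work in young rodent tissue, and the sink has not been demonstrated directly. Esters contribute some buffering, and a slight natural asymmetry is not excluded. Any asymmetry seen with an electrode should therefore be tested in intact cells. Patching remains appropriate for currents, capacitance, or impermeant compounds, and perforated patch after ester loading limits exchange during electrical recording.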